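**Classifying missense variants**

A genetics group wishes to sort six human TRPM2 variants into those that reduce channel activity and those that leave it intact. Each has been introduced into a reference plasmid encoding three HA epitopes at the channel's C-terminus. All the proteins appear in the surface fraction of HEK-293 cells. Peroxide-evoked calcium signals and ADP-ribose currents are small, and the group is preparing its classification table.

A table drawn from these data could label harmless variants as defective. The triple HA tail itself nearly silences human TRPM2's peroxide response and sharply lowers its ADP-ribose currents while permitting surface expression. Normalizing to an equally impaired reference cannot recover the lost information.

Rebuild the reference and every variant with a stop codon immediately following the first HA copy, which restores most function. As the rescue may be incomplete, check the shortened reference against untagged and mock controls. Then repeat both assays and classify the variants from the new measurements.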